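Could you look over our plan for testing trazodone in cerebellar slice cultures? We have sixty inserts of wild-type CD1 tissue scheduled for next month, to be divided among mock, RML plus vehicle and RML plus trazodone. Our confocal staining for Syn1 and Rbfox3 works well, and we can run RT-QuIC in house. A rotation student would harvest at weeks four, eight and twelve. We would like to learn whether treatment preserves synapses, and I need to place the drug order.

Order for 24 weeks and arrange for someone to take over from your student. Wild-type slices follow roughly the course of disease in the mouse. Prion load flattens near week 11, but synaptic and neuronal loss is unlikely to be measurable before week 20, so your present harvests could miss even a very effective drug.

Sample lightly on days 28, 56, 84 and 112, and reserve about two-thirds of the inserts for days 140 and 168, with the latter as primary. Well-kept slices last that long, but prepare a reserve batch. Each treated insert needs 72 mL of dosed medium, plus spare, at three 1 mL changes a week.

Use RT-QuIC on infected vehicle slices to see when load levels off, and tentatively expect damage nine to ten weeks later. Average the stained area over three granule-layer fields per slice. Assess trazodone only if infected vehicle slices fall below age-matched mocks, and otherwise call the run inconclusive.

The onset is not firmly established, so let your early harvests tell you whether later runs can be shorter.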